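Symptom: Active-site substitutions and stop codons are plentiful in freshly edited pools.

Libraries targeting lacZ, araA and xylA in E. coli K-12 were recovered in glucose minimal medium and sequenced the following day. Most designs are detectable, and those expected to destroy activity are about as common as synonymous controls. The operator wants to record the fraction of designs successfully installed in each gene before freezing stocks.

Explanation: Such counts arise when editing works and losing the enzyme does not prevent growth. With essential targets, the same pattern could mean that lethal variants have yet to disappear, and tolerance comparisons would have to wait until dropout had levelled off in every pool. These three genes, however, serve lactose, arabinose and xylose use, and the cells are growing on glucose. No delayed loss of lethal edits is pending.

Action: Divide detected designs by total designs, record the result as editing coverage, and freeze the stocks without extra passages. Presence here says nothing about enzyme activity.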